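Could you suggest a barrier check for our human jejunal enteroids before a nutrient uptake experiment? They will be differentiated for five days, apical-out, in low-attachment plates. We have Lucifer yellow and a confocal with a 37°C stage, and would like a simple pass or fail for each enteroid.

You will be judging passage across a wall from what collects behind it, which can mislead if something else delivers the probe and a good seal keeps it there. That can happen in basal-out enteroids, whose healthy lumens brighten, probably through apical BCRP transport. Experience varies between labs, so those cultures need checking and may require a retention assay.

For that to happen, the pumps must face the enclosed space. Yours face the bath, so ordinary exclusion scoring applies.

Add 100 µM dye in calcium-containing medium and image about 40 enteroids over 90 minutes. Pass those that stay dark inside and fail those that fill. For the usual positive control, add EDTA in excess of divalent cations and look for filling 30 minutes later.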